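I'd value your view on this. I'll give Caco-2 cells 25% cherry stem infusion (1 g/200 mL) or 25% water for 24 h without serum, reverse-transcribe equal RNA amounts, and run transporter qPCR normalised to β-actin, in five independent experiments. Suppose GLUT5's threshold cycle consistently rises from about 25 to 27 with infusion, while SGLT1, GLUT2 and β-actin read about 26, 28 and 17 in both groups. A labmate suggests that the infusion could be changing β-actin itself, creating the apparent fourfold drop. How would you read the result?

Let's follow a cell through the day. Its serum disappears and its medium is diluted by a quarter, so it swells, sheds solutes over the next minutes and settles into serum-free life. That could alter transporter expression, but the water control goes through the same thing. The infusion comes from only 5 g of stems per litre, so after dilution it adds at most roughly a few milliosmoles per litre, against a shared drop of around 75. Osmotic differences are therefore a poor explanation.

The treated cell also meets polyphenols and other plant compounds for 24 hours. Could it respond by changing β-actin? In principle it could, so we work out what your labmate's explanation requires. To create an apparent fourfold fall in unchanged GLUT5, β-actin would have to rise fourfold, moving its threshold cycle from 17 to about 15 at equal RNA input. We see 17 in both groups, and the two-cycle shift is already there in raw GLUT5 before we normalise anything.

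Now we lyse the cell. Could damaged RNA or carried-over polyphenols delay every reaction by two cycles and conceal a real rise in β-actin? Then SGLT1 and GLUT2 should also come up later, yet they stay at 26 and 28. We would need all three genes to rise fourfold and be cancelled exactly by a technical loss, across five experiments. That is far-fetched. Their stability also argues against a general collapse of mRNA in dying cells, and GLUT2 shows that a later-amplifying transcript is still being measured normally.

We should read this as a real, selective reduction in GLUT5 mRNA to about a quarter of the water control, assuming near-doubling per cycle. β-actin is behaving as a suitable reference here and is not creating the drop. Whether GLUT5 protein and fructose uptake also fall is a separate question.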